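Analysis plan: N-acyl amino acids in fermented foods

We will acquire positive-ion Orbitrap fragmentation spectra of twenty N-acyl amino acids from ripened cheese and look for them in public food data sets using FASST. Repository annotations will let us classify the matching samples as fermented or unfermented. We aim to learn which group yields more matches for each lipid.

The primary outcome will be the number of matches that hold on raw spectra. The search total is unsuitable, because most FASST hits for acyl amides measured this way fall short of a 0.7 cosine when rescored.

Searches will use 0.02 Da tolerances for both precursors and fragments. With those same settings, we will obtain a raw cosine for every query–hit pair by submitting its universal spectrum identifiers to the GNPS spectrum resolver. Acceptance will require a value above 0.7 and a minimum of three matched ions. Each pair will be recorded as accepted, below criteria or not retrieved. Food categories will be attached after this filter.

We will tabulate survival by lipid and by food category, since a uniform loss cannot be assumed. Accepted matches will be described as putative, and a lack of matches will not be read as absence.

The comparison of fermented and unfermented foods will be presented both before and after rescoring. If the two versions disagree, we will say so and base our conclusion on the rescored one.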